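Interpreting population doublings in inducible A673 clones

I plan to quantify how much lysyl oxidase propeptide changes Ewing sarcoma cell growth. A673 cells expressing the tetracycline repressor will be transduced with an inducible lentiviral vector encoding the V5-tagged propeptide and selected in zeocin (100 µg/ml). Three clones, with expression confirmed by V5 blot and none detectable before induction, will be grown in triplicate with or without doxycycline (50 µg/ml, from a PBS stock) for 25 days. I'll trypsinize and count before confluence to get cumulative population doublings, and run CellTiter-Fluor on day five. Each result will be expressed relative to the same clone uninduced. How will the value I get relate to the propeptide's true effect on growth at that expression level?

I start with what separates each induced culture from its reference. Using the same clone cancels integration site and selection history, but the induced cells receive both the propeptide and doxycycline, and any effect of the drug itself stays in the ratio.

At the usual 0.1 to 1 µg/ml, I would expect that effect to be modest. Here the dose is 50 µg/ml, roughly 100 µM. That is well into the range where doxycycline inhibits mitochondrial translation and slows proliferation in human cells, and 25 days allows ample time for respiratory complexes to be depleted. As a rough illustration, at one doubling per day, a 20% slowdown from the drug alone would cost five doublings, a 32-fold difference in cell number. That could match or exceed the propeptide's effect.

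Would my other evidence expose this? All three clones would share the toxicity, the V5 blot only confirms expression, and CellTiter-Fluor would also register fewer live cells, so everything could agree and still mislead. I also wonder about leaky expression slowing the reference and shrinking the difference, but with no detectable V5 before induction, that is probably minor.

So I expect your value to overstate growth inhibition by the propeptide, probably substantially, and it could show inhibition even if the propeptide does nothing. I would titrate to the lowest dose giving the desired expression, probably 1 µg/ml or less, and run repressor-expressing, empty-vector A673 cells with and without that dose for the full 25 days. The loss of doublings beyond that seen in those controls would estimate the propeptide's effect.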